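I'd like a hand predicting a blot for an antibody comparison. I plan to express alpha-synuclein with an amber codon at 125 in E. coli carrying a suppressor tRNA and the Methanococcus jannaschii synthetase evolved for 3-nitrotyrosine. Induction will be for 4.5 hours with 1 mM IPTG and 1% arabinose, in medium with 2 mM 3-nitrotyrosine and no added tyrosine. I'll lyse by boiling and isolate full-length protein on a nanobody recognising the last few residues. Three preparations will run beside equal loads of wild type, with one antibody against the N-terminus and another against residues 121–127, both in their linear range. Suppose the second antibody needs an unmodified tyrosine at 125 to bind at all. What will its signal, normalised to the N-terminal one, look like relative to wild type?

The normalised signal reports the fraction of purified protein carrying ordinary tyrosine at position 125. The question is therefore whether tyrosine can reach that site in appreciable amounts.

Amber suppression relies on the synthetase discriminating against natural amino acids. This enzyme descends from a tyrosyl-tRNA synthetase, and E. coli makes its own tyrosine, so omitting it from the medium does not remove the competitor. However, such enzymes are selected against charging natural amino acids, and background seen without the intended substrate usually overstates the error in its presence. At 2 mM, nitrotyrosine should dominate charging, while readthrough by native tRNAs is inefficient and only sometimes inserts tyrosine. A signal approaching wild type would require most full-length chains to be wrong, whereas a rough expectation is a few percent or less.

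The method also assumes that the residue remains stable in the cell. Alpha-synuclein is disordered, leaving its nitro group exposed to possible bacterial reduction, and any free aminotyrosine formed might also be incorporated. This could matter greatly for an anti-nitrotyrosine blot. Here, however, the product is 3-aminotyrosine, which is still modified and by the stated assumption cannot bind the second antibody. Neither reduction nor boiling regenerates tyrosine.

Termination at the amber codon gives residues 1–124, which could inflate the N-terminal signal. That fragment lacks the nanobody epitope, and boiled synuclein is largely monomeric, so little should be carried through purification.

All three preparations should therefore give a normalised signal near zero relative to wild type, with a normal N-terminal band and an absent or very faint 121–127 band. Any trace would most plausibly reflect slight tyrosine misincorporation. The loss of signal would show that position 125 is not ordinary tyrosine, without establishing that it is all still nitrotyrosine.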